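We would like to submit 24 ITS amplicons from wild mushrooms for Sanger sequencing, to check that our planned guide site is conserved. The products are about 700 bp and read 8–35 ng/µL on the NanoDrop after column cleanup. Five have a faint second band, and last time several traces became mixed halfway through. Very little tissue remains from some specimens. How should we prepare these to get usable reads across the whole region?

Sequence all 24 in both directions, and use your existing DNA for any repeats to spare the tissue. Traces that turn mixed halfway usually reflect ITS copies differing by an insertion or deletion, which is common in mushrooms and will not improve with cleanup. If the trouble starts just after a long run of one base, slippage is likelier. In either case, the reverse read usually recovers the other side. Extra products tend to give mixed peaks from the start.

Recheck concentrations by Qubit or against a gel mass ladder, since NanoDrop is unreliable at your lower end. Follow your provider's specification, typically around 10 to 40 ng per read for this length, with one primer per reaction. Most of your samples should suffice. For weak ones, reamplify 1 µL of a 1:100 dilution for 20 to 25 cycles, or preferably repeat from the original extract, and elute in 15 to 20 µL.

For the five with extra bands, run a 1.5 to 2% gel and excise the main band under blue light. Gel extraction loses material, so pool replicate PCRs first, or touch the band with a tip and reamplify from that.

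If both directions become mixed and leave a gap, use the internal primers ITS2 and ITS3, which read outwards from 5.8S. Clone any that remain unresolved and sequence five to eight colonies each, or use nanopore amplicon sequencing and request the individual reads.

BLAST each sequence to exclude contaminating moulds, then inspect the chromatograms across the guide site and any required PAM. A double peak in both directions suggests real variation that an automatic consensus could hide.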